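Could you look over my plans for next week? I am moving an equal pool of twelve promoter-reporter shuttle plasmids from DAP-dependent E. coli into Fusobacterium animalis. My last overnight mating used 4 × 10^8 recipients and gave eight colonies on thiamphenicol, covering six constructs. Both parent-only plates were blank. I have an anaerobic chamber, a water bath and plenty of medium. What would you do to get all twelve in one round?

I would pretreat the recipient with ethanol and use many more cells. Your frequency of 2 × 10^-8 is normal, so simply repeating the mating will leave gaps again.

For a 95% chance of full coverage, you need about k × ln(20k) independent transconjugants, which is 66 for twelve constructs. That means 3.3 billion untreated recipients, plus spare for siblings and pool imbalance.

Give the washed recipients 15 minutes in 12% (vol/vol) ethanol, and rinse it away before they meet the donor. Mate anaerobically on supplemented Columbia agar with 300 µM DAP for 18 to 20 hours at 37°C, then select without DAP and genotype.

You may gain about fourfold. A 42°C shock is unlikely to match that, despite its usefulness in some other bacteria.

Support for this dose comes from just one strain, so keep the full cell number until you have checked yours. Run treated and untreated halves of several cultures, with viable counts before and after exposure. Look for more total colonies as well as a higher frequency, and shorten the exposure if many cells die.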